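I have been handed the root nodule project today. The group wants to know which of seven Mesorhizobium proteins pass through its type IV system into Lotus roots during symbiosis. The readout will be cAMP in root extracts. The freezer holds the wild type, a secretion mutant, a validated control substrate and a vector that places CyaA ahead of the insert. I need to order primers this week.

That vector leaves the usual C-terminal signal free, but some substrates only move efficiently with CyaA behind them. Neither homology nor a clean blot would warn me. I don't know how common this is in rhizobia, so I will order primers for fourteen fusions, covering both ends with one promoter and backbone.

After checking expression, I will test each in both strains against uninoculated and reporter-only roots, including the validated substrate. Either fusion counts if its signal is reproducible and needs the secretion system. Any negative stays marked inconclusive until its partner has been assayed.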